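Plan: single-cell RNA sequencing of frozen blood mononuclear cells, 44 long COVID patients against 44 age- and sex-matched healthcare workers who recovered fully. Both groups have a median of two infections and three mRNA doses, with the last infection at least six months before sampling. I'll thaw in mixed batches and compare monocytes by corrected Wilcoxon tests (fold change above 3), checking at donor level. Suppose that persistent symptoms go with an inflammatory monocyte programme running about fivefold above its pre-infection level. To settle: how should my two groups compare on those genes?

The measured contrast is the patients' level divided by the controls' level, so it depends on where recovered people sit relative to their own pre-infection state. Could their infections have left these genes raised too?

Circulating monocytes turn over within days, and the acute inflammatory response generally subsides over weeks, so none of the cells sampled at six months were present during the illness. Marrow progenitors can retain a longer imprint, particularly after severe disease, but any residue in resting monocytes from fully recovered people should be small beside a fivefold programme. It would also narrow the gap, so it could not manufacture an increase in patients. For illustration, controls sitting 20% above baseline would still leave a ratio of about 4.2. They would need to average about 1.7 times baseline across the programme to pull it down to the threshold of 3, which is unlikely here.

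Both groups have similar infection and vaccination histories, so ordinary after-effects of exposure are shared, and these controls suit a question about persistent symptoms. Mixed thawing spreads handling effects across both groups, while the donor-level check guards against a few people driving the cell-level statistics.

Patients' monocytes should therefore express these genes at roughly four to five times the control level. Most well-detected genes in the programme should pass both the threefold cutoff and the corrected test, and the difference should hold across donors.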